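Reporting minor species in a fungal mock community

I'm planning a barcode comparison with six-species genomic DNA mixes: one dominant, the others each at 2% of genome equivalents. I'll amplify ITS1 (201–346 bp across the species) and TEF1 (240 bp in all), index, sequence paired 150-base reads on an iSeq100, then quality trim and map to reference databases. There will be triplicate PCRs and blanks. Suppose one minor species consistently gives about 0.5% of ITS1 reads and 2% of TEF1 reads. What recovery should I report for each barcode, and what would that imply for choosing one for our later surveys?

Recovery here is the observed read fraction divided by the input genome fraction, so it includes every bias between DNA and final count.

The sequencer could contribute, because clustering favours shorter molecules. That could affect the variable ITS1 amplicons while sparing the uniform TEF1 products. However, a spread of 145 bases, on molecules further lengthened by adapters, is unlikely to explain a fourfold deficit alone. Ribosomal copy number, which commonly varies severalfold among fungi, and PCR bias are likelier causes.

Read length matters if pairs must be merged, since paired 150-base reads cannot overlap across the longest ITS1 products. Direct mapping, as planned, avoids that loss.

The recoveries to report are about 25% for ITS1, a fourfold underrepresentation, and about 100% for TEF1, with the species detected by both. These figures describe each complete workflow and do not identify the cause of the bias. If the other species behave consistently with this result, single-copy TEF1 is the better choice for estimating relative genome abundance. ITS1 may still be preferable for detection in low-biomass samples or for identifying unfamiliar fungi, given its multiple copies and broader reference coverage.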